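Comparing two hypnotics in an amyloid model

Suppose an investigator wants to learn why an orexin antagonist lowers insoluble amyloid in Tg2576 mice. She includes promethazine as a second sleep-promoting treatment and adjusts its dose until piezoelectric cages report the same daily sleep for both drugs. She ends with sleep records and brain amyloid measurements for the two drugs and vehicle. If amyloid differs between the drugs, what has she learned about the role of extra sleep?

She cannot yet exclude it. A piezo sensor detects movement and breathing, and a sedating antihistamine can make a waking mouse resemble a sleeping one in both respects. The promethazine group may therefore have slept less, making a benefit of sleep appear unrelated to sleep. Vehicle controls do not share this extra error.

The match is tested in four steps.

1. Record EEG/EMG alongside piezo in a subset under every treatment, using the experimental doses and dosing time. Crossovers require washout and balanced order.
2. Tabulate hourly wake, NREM and REM, and summarize each lighting phase. Extra piezo sleep in darkness warns of sedation.
3. Subtract EEG sleep from piezo sleep to obtain each bias. Correct each piezo gain by subtracting (drug bias − vehicle bias).
4. Compare the drugs on EEG total and NREM sleep. Adjust the doses unless the confidence intervals exclude differences that are substantial beside the gain.

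Only after the last test is passed can she call duration alone insufficient. The evidence on this bias is narrow, so no standard correction factor can replace her own recordings.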